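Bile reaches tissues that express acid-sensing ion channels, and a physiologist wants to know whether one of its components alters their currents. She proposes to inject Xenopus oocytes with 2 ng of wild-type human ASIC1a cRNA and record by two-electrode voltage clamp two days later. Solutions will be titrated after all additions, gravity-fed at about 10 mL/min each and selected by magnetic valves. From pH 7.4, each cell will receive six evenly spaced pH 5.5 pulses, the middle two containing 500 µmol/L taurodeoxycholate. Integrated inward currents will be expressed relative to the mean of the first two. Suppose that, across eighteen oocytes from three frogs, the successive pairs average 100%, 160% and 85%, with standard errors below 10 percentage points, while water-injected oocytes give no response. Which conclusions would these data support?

Your readout is total inward charge, which responds to the number of open channels, how long they stay open and any other conductance present. A detergent-like bile salt could add leak or activate endogenous channels, but the silent water-injected oocytes argue against either supplying an extra 60%.

If taurodeoxycholate did nothing, what would six pulses look like? ASIC1a tends to run down with repeated strong acidification, so you would expect roughly 100%, 92% and 85%. Rundown cannot reasonably produce a rise followed by a fall, and here it slightly understates the enhancement.

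The middle pair also comes from a different reservoir, so a difference in pH or exchange speed could follow the same pattern. However, the solutions are titrated after all additions, and pH 5.5 is near the top of the activation curve, where small errors matter little. Flow is matched and fast, and integrated charge is generally less sensitive to exchange speed than peak current is. A 60% increase would require a gross delivery mismatch that nothing here suggests.

These data would support the conclusion that 500 µmol/L taurodeoxycholate reversibly enhances acid-evoked charge through human ASIC1a in oocytes, by about 60% over the initial responses, or roughly 70% allowing for rundown. The final 85% is consistent with washout plus ordinary rundown. They would not distinguish a larger peak from slower desensitisation, which the traces can show, or direct binding from an effect through the membrane, and they would not establish a role in native tissue.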